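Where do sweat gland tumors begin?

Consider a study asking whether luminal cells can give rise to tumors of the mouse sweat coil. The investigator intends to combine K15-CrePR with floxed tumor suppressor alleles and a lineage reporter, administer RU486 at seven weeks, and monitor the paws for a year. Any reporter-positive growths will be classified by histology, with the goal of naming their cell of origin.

A labeled tumor identifies its origin only as precisely as the initial recombination allows. K15-CrePR acts in both luminal and myoepithelial cells of the adult coil, even after two days of RU486, so either could be the founder. Staining the tumor cannot settle this, because transformed cells can change their markers.

Test specificity in normal tissue first. Begin with dosing at postnatal days 5–9, for which luminal-only labeling has been reported, although not every lab obtains the same result. Use the intended reporter and dose, and cage vehicle controls separately. At day 22, co-stain for K8 and smooth muscle actin and count labeled cells per layer. Require good luminal labeling and near-zero labeling of myoepithelium and controls. Rare stray cells matter here, since one can found a tumor.

If only the induced mice show a problem, retest another dose or change drivers. If controls are labeled, change the driver or reporter and retest, remembering that the tumor suppressor alleles may leak independently. Enroll the tumor cohort only after a pass, give no further doses, and age vehicle controls alongside it for endpoint staining.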